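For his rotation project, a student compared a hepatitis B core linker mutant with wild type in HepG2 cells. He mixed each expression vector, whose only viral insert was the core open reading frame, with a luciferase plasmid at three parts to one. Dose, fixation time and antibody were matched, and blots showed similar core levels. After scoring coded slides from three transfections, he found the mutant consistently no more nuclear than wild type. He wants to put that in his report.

His conclusion can stand. A negative result like this deserves suspicion when cotransfected viral polymerase may be holding core in the cytoplasm, which is why polymerase plasmid is normally started below a 1:5 mass ratio to core. His companion plasmid encodes luciferase, and the core insert cannot supply polymerase, so that limit has no bearing on his mixture. He should show the nuclear proportions for each transfection, give the mean difference with its uncertainty, and state that he detected no increase in nuclear localization under these conditions.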